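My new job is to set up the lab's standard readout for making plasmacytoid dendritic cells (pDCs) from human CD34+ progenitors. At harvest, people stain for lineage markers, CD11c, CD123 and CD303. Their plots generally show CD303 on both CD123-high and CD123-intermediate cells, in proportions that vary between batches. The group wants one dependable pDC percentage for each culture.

Ordinarily I would add an Fc block, gate against a fluorescence-minus-one control and count everything positive, but that can overstate pDCs severalfold. The intermediate cells can capture CD303 antibody nonspecifically, probably via CD64, despite conventional blocking. A control lacking the antibody cannot show where it sticks, and changing conjugates may not help.

The key addition is purified human IgG together with a blocker such as TruStain FcX. I will test that pair against each alone, our current block and no block. For cyanine tandems, I will include IgG plus monocyte blocker. Each tube gets 2.5 µL per blocker in 50 µL for 15 minutes at room temperature, followed by antibodies with no wash. The IgG will need titrating.

I will adopt whichever condition leaves the least CD303 on intermediate cells without dimming the high cells, then report CD123-high cells that stay positive. Persistent intermediate staining calls for sorting and measuring CLEC4C mRNA. Since support for this comes from a narrow range of conditions, I will repeat the comparison whenever our culture or conjugate changes.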